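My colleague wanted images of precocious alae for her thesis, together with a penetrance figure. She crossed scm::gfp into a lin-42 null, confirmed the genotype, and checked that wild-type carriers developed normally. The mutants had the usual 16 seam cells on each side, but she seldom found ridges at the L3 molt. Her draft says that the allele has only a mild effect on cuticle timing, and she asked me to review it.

Her conclusion needs unmarked animals, because multicopy scm::gfp can all but eliminate this normally near-universal phenotype. Neither check addresses that: cell counts stay normal during suppression, and wild types lack precocious alae anyway.

She should rescore by DIC alongside reporter-free nulls, matching feeding and stage, and take the allele's penetrance from the latter. For images, elt-5::his-24::mCherry is likely to preserve the ridges, whereas mlt-10::gfp suppresses them heavily. Support for these expectations comes from just one allele, so any replacement needs the same comparison.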